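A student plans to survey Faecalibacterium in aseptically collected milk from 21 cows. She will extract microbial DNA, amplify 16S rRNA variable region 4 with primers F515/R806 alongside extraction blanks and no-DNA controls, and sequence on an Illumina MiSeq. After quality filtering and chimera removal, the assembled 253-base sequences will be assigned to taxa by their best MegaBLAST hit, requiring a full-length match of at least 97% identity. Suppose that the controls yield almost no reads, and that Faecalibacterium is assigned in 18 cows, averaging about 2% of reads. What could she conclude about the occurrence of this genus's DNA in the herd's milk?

A 97% match over 253 bases permits seven mismatches, so the first question is whether a relative could fall within that distance of Faecalibacterium. Some bacterial genera are indistinguishable in V4, but this one is fairly distinctive. Even close relatives such as Subdoligranulum and Gemmiger differ by a rough estimate of a dozen bases or more, while filtered, assembled reads typically carry no more than one or two errors. A relative represented in the database will also match its own reference better. An uncatalogued lineage might occasionally be misnamed, but overturning the result would require such lineages to supply nearly all the assigned reads in most cows, which is unlikely.

Milk contains little bacterial DNA, so background also deserves comparison with the signal. At an illustrative 100,000 reads per sample, 2% is 2,000 reads, whereas extraction blanks and PCR controls yield almost none in total. Reagent contamination is therefore a poor explanation. Index misassignment, usually a fraction of a percent, could affect a very weak positive but could not create that average.

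Finally, cattle faeces are so rich in bacteria that a trace at the teat opening could contribute DNA without appearing in any blank. Aseptic collection reduces this contribution. Any remainder bears on how the DNA entered the milk, while leaving its detection in the collected samples intact.

She can reasonably conclude that Faecalibacterium DNA is widespread in this herd's sampled milk, being detected in 18 of 21 cows, or about 86%, and averaging about 2% of the 16S reads. The three negative cows may have amounts below detection. The percentage describes relative sequence abundance, and the result does not establish living cells or colonisation of the udder.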